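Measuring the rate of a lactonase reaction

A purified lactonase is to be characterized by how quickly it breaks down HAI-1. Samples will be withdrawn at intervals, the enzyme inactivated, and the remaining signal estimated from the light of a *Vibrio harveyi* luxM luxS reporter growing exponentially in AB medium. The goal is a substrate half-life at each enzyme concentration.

Most people would add each sample straight to the reporter and watch for declining light. However, even undigested substrate may leave the wells nearly dark. In one strain of this type, mid-exponential light with HAI-1 alone is some three orders of magnitude below that with equimolar AI-2. The same HAI-1 raises the response to low AI-2 about twofold.

Other laboratories report induction by HAI-1 alone under different conditions, so establish your reporter's behavior first. Dilute three overnight cultures 1:100 and treat portions with vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both. Record light per OD600 at a set time in mid-exponential growth.

If HAI-1 works well unaided, calibrate it directly. If it mainly enhances AI-2, put 0.25 µM AI-2 in every well and prepare HAI-1 standards in inactivated reaction mixture. Extend them well below 0.1 µM, because the boost in the strain described grows no further above that level, and substantial breakdown could go unseen. Dilute samples into the responsive range, convert light to concentration, and fit the half-life to those concentrations.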